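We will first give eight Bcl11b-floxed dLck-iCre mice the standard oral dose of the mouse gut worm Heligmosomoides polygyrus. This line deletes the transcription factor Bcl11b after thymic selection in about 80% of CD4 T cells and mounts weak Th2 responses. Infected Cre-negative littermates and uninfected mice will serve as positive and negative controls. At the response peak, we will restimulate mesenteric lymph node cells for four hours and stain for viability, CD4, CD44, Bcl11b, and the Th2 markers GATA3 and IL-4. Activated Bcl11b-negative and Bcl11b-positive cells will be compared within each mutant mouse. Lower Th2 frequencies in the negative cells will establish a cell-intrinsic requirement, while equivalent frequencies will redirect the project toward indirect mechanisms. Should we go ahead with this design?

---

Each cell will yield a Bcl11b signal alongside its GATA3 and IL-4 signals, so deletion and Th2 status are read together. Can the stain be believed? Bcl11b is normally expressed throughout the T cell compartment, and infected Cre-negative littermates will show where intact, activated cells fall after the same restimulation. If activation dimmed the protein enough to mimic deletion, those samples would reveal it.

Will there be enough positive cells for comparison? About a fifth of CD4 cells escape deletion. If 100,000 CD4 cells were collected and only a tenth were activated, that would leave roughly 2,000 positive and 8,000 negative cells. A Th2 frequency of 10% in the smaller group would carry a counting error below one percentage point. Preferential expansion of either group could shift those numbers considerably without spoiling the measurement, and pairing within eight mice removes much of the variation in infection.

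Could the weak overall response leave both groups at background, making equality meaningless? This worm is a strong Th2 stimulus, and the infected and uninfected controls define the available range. Suppose, then, that both groups fall equally short of the littermates. The positive cells would presumably lack something in their surroundings, but what supplies it? Th2 differentiation is reinforced by IL-4 from the responding T cells themselves, and here 80% of those have lost Bcl11b. An intrinsic defect in that majority could deprive the remainder of IL-4. One group would be unable to respond and the other insufficiently prompted, and I would see equal frequencies despite a real intrinsic requirement.

How could I tell? I would need to see deleted cells in a node where the response is working. Mixing mutant and control marrow equally should raise the competent share from 20% to about 60%.

I would not proceed as written, because I am confident that equivalence cannot justify redirecting the project, whether or not IL-4 proves limiting. Make congenically marked mixed chimeras, allow at least eight weeks before infection, and compare deleted and control donor cells within each mouse. If the control cells also respond poorly, lower the mutant share before drawing any conclusion.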